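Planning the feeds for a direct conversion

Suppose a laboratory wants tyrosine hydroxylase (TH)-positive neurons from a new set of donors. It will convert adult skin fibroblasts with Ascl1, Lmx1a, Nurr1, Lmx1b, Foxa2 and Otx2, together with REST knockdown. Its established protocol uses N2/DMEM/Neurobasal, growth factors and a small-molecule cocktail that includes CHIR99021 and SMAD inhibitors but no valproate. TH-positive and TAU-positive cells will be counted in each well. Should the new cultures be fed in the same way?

They should. A conversion cocktail can work against the desired subtype, as it does in human stem-cell-derived glial progenitors given Ascl1, Lmx1a and Nurr1 with REST knockdown. In those cells, replacing NDiff227 and its cocktail with cocktail-free B27/Neurobasal increases the TH-positive fraction roughly tenfold or more, while neuron yield stays similar.

This laboratory, however, starts with adult fibroblasts on the six-factor protocol, which need part of the cocktail. Withdrawing all of it sharply reduces neuron yield, and withdrawing CHIR99021 lowers the TH fraction. The formulation already in use, N2/DMEM/Neurobasal with only valproate omitted, gives about twice the TH fraction of the standard medium. It serves the stated goal of obtaining TH-positive cells, although their dopamine release remains undetectable.

The contrast might reflect the starting cell, or it might reflect differences in factors, vectors and timing. The feeding decision is the same either way, because both the cells and the protocol are those that benefit from the small molecules.

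The laboratory should retain CHIR99021 and the rest of its formulation, feed as usual, and count both markers per well.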